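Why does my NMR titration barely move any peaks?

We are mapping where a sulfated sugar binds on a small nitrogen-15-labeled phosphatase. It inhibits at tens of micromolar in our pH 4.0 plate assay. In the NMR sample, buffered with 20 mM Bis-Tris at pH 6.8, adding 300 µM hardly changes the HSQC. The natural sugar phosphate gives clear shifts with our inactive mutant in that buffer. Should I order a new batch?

Check potency against pH first. A sulfated mimic can bind about a hundredfold more weakly a few units away, even where the true substrate still binds, leaving your protein mostly unoccupied. This is not established for every enzyme, so measure IC50 between pH 3 and 6.8 with substrate held constant.

Repeat the titration wherever inhibition is strongest and the protein stays folded, recording a new reference spectrum there. Use as much buffer as your probe tolerates, match the stock's pH, and take the ligand toward its solubility limit, checking pH throughout.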